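At the tip of a cilium, a bright green spot can suggest that a mutant protein is stuck in transit. Replace its green fluorescent tag with a red one, however, and the spot can disappear, possibly because the green tag clings to itself when concentrated. A marker has surfaces of its own, and these can influence where its carrier ends up.

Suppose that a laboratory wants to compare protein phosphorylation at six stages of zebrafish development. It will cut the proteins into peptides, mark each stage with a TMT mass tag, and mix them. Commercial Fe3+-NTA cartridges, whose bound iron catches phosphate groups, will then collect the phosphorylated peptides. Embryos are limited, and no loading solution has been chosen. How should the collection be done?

Here too a marked molecule must find its proper place, and the marker may interfere. TMT takes the role of the green tag, and the iron surface is the destination. The known risk, though, is too little accumulation, so a recipe borrowed from untagged work could send rare peptides down the drain. Since the tag is needed, the remedy lies in the liquid.

On homemade Fe3+-NTA tips, TMT-labelled human phosphopeptides tend to escape in 6% acetic acid, which suits unlabelled ones. Start with 0.5% acetic acid in water, about pH 3, and save the strong wash until after binding. These cartridges may behave differently, so try both concentrations on spare labelled digest, measuring recovery with labelled standards added before and after collection.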